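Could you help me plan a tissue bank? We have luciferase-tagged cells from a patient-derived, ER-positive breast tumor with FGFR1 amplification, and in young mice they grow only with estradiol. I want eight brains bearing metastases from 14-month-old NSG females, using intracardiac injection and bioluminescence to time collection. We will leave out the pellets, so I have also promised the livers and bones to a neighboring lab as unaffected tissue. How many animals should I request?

The usual approach is to carry a tumor's hormone requirement over from young mice to old ones, and it can seriously underestimate disease. An aged host can sustain ER-positive metastases in both body and brain without added estradiol, even with its ovaries removed. Please withdraw the promise of unaffected organs, and supply those from uninjected mice of the same age.

1. Prepare for tumors outside the brain in nearly every recipient. Record separate head and body signals, and agree on humane limits for systemic burden with your veterinarian. Brain lesions may take several months, and disease elsewhere could end collection sooner.

2. Run a pilot with your own cells. Experience comes from very few lines, and aging does not make every line colonize the brain. Include intact and ovariectomized aged mice alongside young ovariectomized mice with and without estradiol, so that you can distinguish age from hormone supply. Check tolerance of any drug you intend to give.

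3. Calculate the request as N = k/(s × p). Here k is the number of affected survivors wanted, s is the surviving fraction, and p is brain incidence among survivors. Expect old age to claim about a third. Starting assumptions of 0.65 and 0.8 give 8/0.52, which rounds up to 16 mice. That supplies eight only on average, so add a margin and update both rates from the aged pilot.

4. Verify what you bank. Look for light output that climbs above tumor-free background over successive sessions, have a blinded reader count parenchymal lesions in spaced brain sections, and inspect other organs ex vivo. Total body light cannot identify the involved sites.

5. Label samples by host age and hormone status. Users should test mechanisms in each host, since FGFR1 dependence can extend beyond the brain with age. Avoid the label "estrogen-independent", because non-ovarian estrogen remains.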